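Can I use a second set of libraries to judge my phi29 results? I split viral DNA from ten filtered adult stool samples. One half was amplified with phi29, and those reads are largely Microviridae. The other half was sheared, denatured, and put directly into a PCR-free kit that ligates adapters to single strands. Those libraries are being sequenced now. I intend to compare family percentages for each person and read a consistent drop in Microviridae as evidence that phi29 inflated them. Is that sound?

Yes, that is a sound comparison. It would fail if your second preparation were tagged reverse transcription run directly into PCR. That route recovers single-stranded DNA even without a second-strand step and may favor it as phi29 does, so Microviridae can dominate both sets without revealing their true share.

Your second half goes into adapter ligation with no amplification. Because it is denatured and the kit accepts single strands, both genome types can enter the library. You also avoid the loss of single-stranded genomes that comes with standard ligation kits.

Go ahead and map both sets to one reference made from your assemblies and a gut virus catalog. For each library, divide Microviridae reads by total viral reads, then take the difference within each person. A consistently lower share without amplification supports inflation by phi29. Similar shares suggest that Microviridae really are plentiful in the extracts.

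Labs get mixed results on the size of these preparation effects, so plot all ten pairs to check consistency before quoting an average.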